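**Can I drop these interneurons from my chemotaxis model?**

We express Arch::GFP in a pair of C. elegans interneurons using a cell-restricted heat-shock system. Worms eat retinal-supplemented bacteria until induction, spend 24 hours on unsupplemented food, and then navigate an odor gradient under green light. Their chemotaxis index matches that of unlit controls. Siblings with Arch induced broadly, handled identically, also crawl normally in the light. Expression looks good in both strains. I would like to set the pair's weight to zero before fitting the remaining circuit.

**Best answer:** Keep them in for now, because you have not shown that they were silenced. Your broadly expressing worms should have stopped moving, and the feeding schedule probably explains why they did not.

Induced Arch takes around 12 hours to become fully effective, but unbound retinal appears to be inadequate within around 6 hours of leaving supplemented food. Most of your protein therefore arrived too late to load. It would look just as fluorescent either way.

First, take both strains at 24 hours, feed them bacteria containing 500 µM retinal for at least 3 hours in darkness, and retest. Paralysis in the broad strain would point to missing cofactor.

Next, repeat the chemotaxis experiment with retinal present for the whole 24 hours after induction. You can then use retinal-free assay plates, since loaded Arch stays functional for a day or more. Include illuminated worms that never received retinal, and fit your model to these new data.

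The timings rest on sparse paralysis data, so confirm silencing in your cells before interpreting another negative result. Your current animals might also have had weak silencing that went undetected.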